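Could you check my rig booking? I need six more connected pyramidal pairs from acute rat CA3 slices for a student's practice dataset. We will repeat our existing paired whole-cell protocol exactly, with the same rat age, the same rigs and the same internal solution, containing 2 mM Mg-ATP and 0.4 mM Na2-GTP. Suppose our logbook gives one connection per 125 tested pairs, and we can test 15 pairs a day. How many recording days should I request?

Budget directly from your logbook rate. The expected number of days is the connections needed, divided by the product of the hit rate and the pairs tested per day. Six connections at one in 125 take about 750 pairs, which is 50 days at your pace. That is an average, and with so few successes the actual time could be considerably shorter or longer.

A rate this low would mislead you if you used it to describe the wiring. In acute rat CA3 slices, pipette solution containing ATP and GTP hides most connections between pyramidal cells. Under 1% of pairs appear connected, against about 4% with both nucleotides omitted. Anyone counting those connections should leave both out and regard the result as a lower bound.

You, however, are forecasting what an identical protocol will detect with an identical solution. Whatever it missed before, it will go on missing, and your logbook already reflects that. Substituting 4% would leave you badly short of rig time. Request about 50 days, plus some slack for chance.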